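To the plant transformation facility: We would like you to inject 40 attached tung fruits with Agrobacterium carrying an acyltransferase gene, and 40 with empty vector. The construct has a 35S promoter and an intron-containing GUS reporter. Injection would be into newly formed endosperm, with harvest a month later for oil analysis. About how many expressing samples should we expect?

Thanks for the request. Staining from the bacteria themselves is the usual concern, but they cannot splice your reporter's intron.

I am less comfortable about puncturing tissue that has only just formed and then relying on it for another month. A seed can take up a construct and still fail well before harvest, and very young seeds may be especially vulnerable, perhaps because they are still multiplying their cells. Here, your yield is the fraction that survives multiplied by the fraction that expresses. If the first is near zero, both groups disappear and the gene goes untested.

I can't give you a tung figure, but castor, in the same family, suggests that you could get very few. Injecting its endosperm 20–30 days after pollination causes nearly every seed to abort within 20 days. One should instead inject at about 40 days, the peak of oil synthesis, and still budget for losing 50–60%, even with dilute bacteria and a pressure-release hole. The evidence is thin, and tung develops on a different calendar.

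Before committing 80 fruits, let us inject small batches at your proposed stage, at the onset of oil filling and during rapid filling. We will count expressing survivors after the whole month, and use that count to set the age and size of your order.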